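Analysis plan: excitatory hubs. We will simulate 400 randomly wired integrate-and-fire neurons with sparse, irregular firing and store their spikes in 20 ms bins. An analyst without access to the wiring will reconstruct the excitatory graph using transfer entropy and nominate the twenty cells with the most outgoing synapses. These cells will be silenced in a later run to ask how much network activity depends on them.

Thresholding raw transfer entropy, the usual approach, would corrupt the hub list. The measure ignores sign, so anticorrelated pairs, mostly unconnected, crowd its highest values. In this regime, retaining only positively correlated pairs can recover seven to nine times as many connections at 80% precision.

We will binarize the trains and tabulate each source's state against its target's state one bin later. Each score will be multiplied by the sign of n11·n00 − n10·n01, calculated from those counts, and only positive pairs retained.

Retained scores will be raised to the power minimizing skewness. We will regress out background, the source's mean outgoing score times the target's mean incoming score, excluding the pair itself.

A mismatched lag can make excitatory synapses score negative. Any extension with precise timing and varied delays will therefore begin with 1 ms cross-correlograms and a simulation check of signing at each pair's peak.

Because unused synapses will be missed, we will define hubs by their active excitatory outputs, counted from the thresholded residuals.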